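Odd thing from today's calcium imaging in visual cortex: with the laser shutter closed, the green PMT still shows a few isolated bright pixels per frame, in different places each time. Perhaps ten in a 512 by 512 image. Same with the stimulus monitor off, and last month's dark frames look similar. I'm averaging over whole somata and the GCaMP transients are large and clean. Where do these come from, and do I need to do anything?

Those are almost certainly PMT dark counts, and you don't need to do anything. The photocathode occasionally releases an electron thermally, and the tube amplifies it just as it would one released by a photon. Each gives a brief pulse that lands in whichever pixel is being recorded at that instant, which is why they are isolated and move around. The odd stray room photon looks the same.

Ten per frame is unremarkable. At 30 frames per second that is roughly 300 counts per second, which is normal for a GaAsP tube. The specks persist with the monitor off, so the stimulus isn't responsible, and the match to last month's frames suggests the detector is stable.

They won't affect your results either. Ten pixels out of about 262,000 means that a soma covering 200 pixels catches one roughly every 130 frames. That adds about one photon's worth of signal, far below the shot noise of the cell's own fluorescence, and it lasts a single frame, whereas a GCaMP transient rises and decays over many. There is no need to filter the movies or lower the gain. They look so bright mainly because the display scales itself to an otherwise empty image.

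It is handy to save a hundred or so dark frames now and then, at the same gain and scan settings and after the PMT has settled. Their median gives you the electronic offset, which is worth subtracting before calculating ΔF/F if your software doesn't already, and the speck count gives you a running record of the tube's health. If the count ever jumps severalfold, look for a light leak by switching off the room lights and covering indicator LEDs. If the tube has just seen bright light, rest it in the dark overnight, and only ask for a service if the count stays high. For now, carry on imaging as you are.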